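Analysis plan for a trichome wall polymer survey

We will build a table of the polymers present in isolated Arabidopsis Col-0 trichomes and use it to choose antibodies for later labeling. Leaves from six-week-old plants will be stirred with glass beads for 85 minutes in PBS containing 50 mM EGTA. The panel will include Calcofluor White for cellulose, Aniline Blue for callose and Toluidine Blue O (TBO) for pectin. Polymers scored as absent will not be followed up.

Pectin will be scored after about 60 minutes in TBO, with a separate aliquot in Ruthenium Red. On purely descriptive microscopic evidence, 5 minutes colors most vortexed trichomes but leaves most stirred ones faint, while an hour colors both. A short stain could therefore wrongly remove pectin from our follow-up.

If TBO remains pale at an hour, we will verify the dye and consult Ruthenium Red before recording absence. Pinkish purple walls together with even red staining will be entered as pectin present, amount undetermined, and we will order the pectin antibodies.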